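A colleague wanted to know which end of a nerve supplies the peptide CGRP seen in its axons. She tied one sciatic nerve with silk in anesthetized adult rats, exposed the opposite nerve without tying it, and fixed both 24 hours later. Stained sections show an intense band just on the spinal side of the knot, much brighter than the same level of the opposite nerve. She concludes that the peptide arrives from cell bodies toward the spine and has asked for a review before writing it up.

The standard approach is to look for accumulation a day after tying, and its weakness is that some preparations show none. In the esophageal nerve of Aplysia kept near 15°C, peptide staining can look normal the next day. There one waits three days and looks for fading in the segment separated from its cell bodies, probably caused by slow degeneration.

These animals, however, are rats. At mammalian body temperature, fast transport covers a few hundred millimeters a day, and accumulation of CGRP at a sciatic ligature within a day is well established. Her band also exceeds the untied control, so it cannot be an illusion created by fading across the knot. The 24-hour interval is appropriate, and she has no reason to repeat the surgery with a longer wait.

She should finish the analysis in the ordinary way.

1. Check that the spinal end of each specimen was marked at dissection.
2. Use tied and untied nerves stained in the same batch, with a section lacking primary antibody to assess background.
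3. Image them at identical settings, keeping the bright band below saturation.
4. Measure background-subtracted intensity at fixed distances on both sides of the knot, excluding the crushed tissue directly beneath the silk.
5. Divide each value by the value at the matching level of the untied nerve. Ratios well above one indicate accumulation.
6. Summarize by animal, since sections from one nerve are not independent replicates.

A smaller band on the foot side would be compatible with material returning by retrograde transport and would not overturn her reading. She can report that the peptide is delivered from the spinal direction. To name the particular neurons responsible, she would add retrograde tracing combined with CGRP staining.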